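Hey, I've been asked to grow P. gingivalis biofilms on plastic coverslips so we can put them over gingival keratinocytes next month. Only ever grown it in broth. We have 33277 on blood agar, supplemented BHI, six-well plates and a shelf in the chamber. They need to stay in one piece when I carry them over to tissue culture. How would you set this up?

I'd grow them statically from a light inoculum on saliva-coated coverslips for about three days and carry them over submerged in their own plate. Strain 33277 attaches reasonably well, but the films are delicate, so rehearse once now.

- Reduce medium and plates in the chamber for at least 48 hours. Check that your BHI has 5 µg/mL hemin and 1 µg/mL menadione, ideally with 0.5% yeast extract and 0.05% cysteine.
- Inoculate broth from fresh colonies, grow for 24 to 48 hours, then subculture 1:10 overnight so the cells are actively growing.
- Coat sterile, tissue-culture-treated coverslips with clarified, filter-sterilised saliva for two hours at 37°C, treated side up.
- Wash the cells once in PBS, dilute in medium to OD600 0.01 and add 3 mL per well. Heavy seeding helps a broth start, but can reduce or even prevent biofilm formation by this strain.
- Incubate anaerobically at 37°C. A box with damp tissue limits evaporation.
- Slowly replace about three-quarters of the medium down the wall daily and harvest at 72 hours.
- Dip once in reduced PBS, move to wells of reduced, antibiotic-free keratinocyte medium, and carry the plate level in an airtight box.

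In the rehearsal, compare BHI with similarly supplemented TSB, since medium can strongly affect attachment. The best density may vary with medium and coating, so also try a few from 0.003 to 0.3. Stain coverslips with crystal violet before and after the trip. If they start thin in cloudy wells, try fewer cells first, then another day. If the wells stay clear, check viability and anaerobiosis. If the films peel, harvest earlier or try poly-L-lysine coating. An underlying layer of Streptococcus gordonii is a good fallback if a mixed film suits your question, but needs its own control.

At the hood, place each coverslip face down on a sterile ring or spacer 0.5 to 1 mm high, lowering one edge first to avoid bubbles. Include a sterile coated coverslip on the same spacer, because covering cells can itself stress them. Start with 4 and 24 hour exposures, checking the viability of both partners, and grow spares for breakages and counts.

If you're measuring cytokines, collect RNA too. Gingipains degrade IL-8 and IL-6, so a low ELISA result can hide a real response.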